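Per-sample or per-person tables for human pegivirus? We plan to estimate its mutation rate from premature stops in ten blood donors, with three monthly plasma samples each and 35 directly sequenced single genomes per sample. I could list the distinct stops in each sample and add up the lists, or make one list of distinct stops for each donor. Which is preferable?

Successive samples are windows on one continuing population. Whatever outlasts the gap between them is recorded afresh in each, however carefully you tidy the individual lists. A stop lasting through your three visits would become three mutations and push the rate upward.

Such survival occurs in hepatitis C, probably because working genomes supply proteins to broken ones. For pegivirus, treat it as a suspicion, and look for stops that return with the same accompanying mutations.

Make one list per donor. Stops can't be assumed lethal, and with about 100 genomes, ordinary copying errors almost never coincide, so a match usually means descent. Before merging, screen for APOBEC3 editing, seen as surplus G-to-A changes at tryptophan codons in its favoured contexts. Those sites can be hit repeatedly, so give them a separate rate and merge only with evidence of ancestry. At other sites, enter each position and substitution once across all dates, unless it clearly arose in different founder lineages, and keep all 105 genomes in that donor's denominator.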